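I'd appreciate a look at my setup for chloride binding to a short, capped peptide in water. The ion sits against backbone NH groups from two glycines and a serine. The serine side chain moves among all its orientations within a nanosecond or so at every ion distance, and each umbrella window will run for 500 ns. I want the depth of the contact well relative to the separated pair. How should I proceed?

Go ahead with ordinary umbrella sampling on the ion's distance from the binding groups.

A backbone ligand's side chain becomes a concern when its rotamers give different ion forces and the windows are too short to average them. The known example of rotamer dependence is F357 in CLC-ec1, where a simulated two-ion minimum comes and goes with the angle at which χ1 is held. Your serine will switch hundreds of times in every window. Each window therefore already weights its rotamers, and restraining them one at a time would only take apart an average you get directly.

Place overlapping windows from close contact out into bulk water, and trim the equilibration period from each. Combine them with WHAM or MBAR. Since your coordinate is a radial distance, remove the volume contribution by adding 2kT ln r to −kT ln P(r), unless your software already does so. Estimate the uncertainty from blocks of each trajectory.

Set the long-distance plateau to zero and report the contact well's depth from that one profile.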